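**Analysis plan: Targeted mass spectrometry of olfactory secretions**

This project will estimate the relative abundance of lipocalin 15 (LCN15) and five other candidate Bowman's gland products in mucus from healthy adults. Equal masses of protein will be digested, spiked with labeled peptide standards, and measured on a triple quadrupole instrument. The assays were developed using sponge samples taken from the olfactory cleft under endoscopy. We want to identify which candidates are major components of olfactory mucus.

A quick analysis of the sponge samples could label major gland products as scarce or absent. Despite accurate placement, much of their protein probably comes from respiratory mucus and crowds each fixed-mass digest. Labeled standards cannot correct for that.

Our default specimen will instead be a head-down lavage, for which we anticipate roughly an order of magnitude more LCN15 per microgram digested. Each donor will kneel, forehead to the floor, and hold 1 mL of 37°C saline in one nostril for one minute. Fluid caught on standing will go directly into liquid nitrogen and then −80°C storage. Targets will be expressed per unit total protein to remove dilution.

The advantage rests on sparse evidence for LCN15 alone. We will therefore first collect lavage and cleft sponges from opposite, randomly assigned nostrils, followed by respiratory mucus from a ten-minute nostril sponge. For every target, we will calculate enrichment as normalized abundance in the specimen divided by normalized abundance in respiratory mucus. That value will decide the collection method, regardless of protein recovery.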